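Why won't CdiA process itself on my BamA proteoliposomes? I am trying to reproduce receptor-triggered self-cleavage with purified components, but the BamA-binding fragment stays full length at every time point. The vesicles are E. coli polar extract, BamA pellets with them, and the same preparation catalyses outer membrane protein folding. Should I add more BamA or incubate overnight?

Change the lipid to DMPC first. Polar extract can sustain BamA's folding activity while giving no detectable CdiA cleavage, probably because CdiA merely docks on BamA and must insert by itself. Among the lipids tried, only saturated C10–C14 phosphatidylcholines permit cleavage, and DMPC beats the shorter ones. Run BamA–DMPC vesicles beside empty ones for four hours at a steady 25 °C, then compare cleaved/(cleaved + uncleaved). Don't let fear of spontaneous insertion put you off: expect roughly a tenth to cleave without receptor, and most with it. This rests on one fragment, so keep that empty control.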